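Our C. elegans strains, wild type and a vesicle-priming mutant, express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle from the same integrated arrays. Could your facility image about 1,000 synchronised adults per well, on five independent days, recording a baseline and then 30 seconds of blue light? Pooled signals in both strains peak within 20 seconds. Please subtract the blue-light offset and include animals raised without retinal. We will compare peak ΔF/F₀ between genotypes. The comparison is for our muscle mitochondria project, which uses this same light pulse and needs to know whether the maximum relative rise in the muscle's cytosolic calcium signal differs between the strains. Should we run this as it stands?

What we'd collect is red fluorescence summed over about a thousand worms, divided by its starting value, so let's see what could move that besides muscle calcium. Blue light could leak into the detector or excite other fluorescence, but you're subtracting the offset. It could also disturb the indicator or provoke the worms' own light response, and the animals without retinal would reveal both. Contraction would worry me in a small region drawn over one muscle, but across a whole well, shortening mostly rearranges fluorescence within the field.

The strains might differ in size or indicator abundance. They share the arrays and are synchronised, though, and dividing by baseline cancels a simple brightness factor. The mutant could also have a different resting calcium level, which would change F₀. That would complicate a claim about absolute concentration, as would RCaMP's nonlinear response, but you're asking for the relative rise in the signal, and the baseline is properly part of that quantity.

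Could a real difference be missed? A priming mutant might respond slowly and still be climbing when the light goes off, but both strains peak within 20 seconds, so 30 seconds covers it. Pooling does blur individual peaks, which makes this the peak of the population response, a reasonable measure for comparing strains given the same timed stimulus. Five independent days supply the replication.

Then there's the strength of the stimulus. Prolonged drive could bring both muscles to a similar peak despite a real defect in transmitter release, or the mutant's muscle could have compensated. If you wanted to measure priming, that would be serious. But your mitochondria project uses this very pulse and needs the muscle's response to it, so similar peaks would be just as useful an answer as different ones.

The measurement matches what the project needs to know, so yes, let's run it as it stands.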